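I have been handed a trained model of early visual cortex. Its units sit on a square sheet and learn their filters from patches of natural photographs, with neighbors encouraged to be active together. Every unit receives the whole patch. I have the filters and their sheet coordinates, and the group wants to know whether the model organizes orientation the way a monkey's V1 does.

The sheet can stand in for cortex only if receptive fields shift smoothly across it, and nothing here guarantees that. Distant clusters could view the same spot with orthogonal orientations, so domains on the sheet could vanish in visual space. I will fit Gabors, plot each well-fitted unit at its center in the image patch, and color it by orientation without smoothing. Then I will test whether similar orientations cluster there more than when I shuffle orientations among those centers. My verdict will rest on that map.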